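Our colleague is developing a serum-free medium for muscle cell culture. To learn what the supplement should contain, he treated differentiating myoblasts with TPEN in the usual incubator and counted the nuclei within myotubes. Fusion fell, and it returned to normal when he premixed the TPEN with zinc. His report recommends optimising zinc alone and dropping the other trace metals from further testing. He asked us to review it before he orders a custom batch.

The order should wait, because the experiment does not show which metal fusion needs. A medium designed around it could neglect copper.

Although sold as a zinc chelator, TPEN can take copper from very strong binding sites. Oxygen turns TPEN-bound Cu(I) into Cu(II), which is held several thousand times more tightly, and this keeps the transfer going. The oxygen requirement is known from buffer chemistry, and capture should be weaker in hypoxia or high free zinc, but an ordinary incubator offers no such assurance. Premixing fills TPEN with slowly dissociating zinc and leaves the cells' copper alone too. Normal fusion was thus predictable under either explanation.

We request one further experiment, built around a direct copper test.

First, he should establish doses that preserve viability throughout differentiation. Since exposure is long, the TPEN series should begin under 1 µM. The Cu(I)-selective chelator PSP-2 and its copper complex each need a toxicity check.

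Second, he should score fusion in one batch of cells divided among vehicle, TPEN, PSP-2 and PSP-2 precomplexed with an equal molar amount of Cu(I). These four groups matter most. An extracellular chelator such as bathocuproine disulfonate would not do the same job as PSP-2, which enters cells. Spare capacity can go to further doses or the zinc premix, which shows only whether unoccupied TPEN is required.

Third, if pellets are large enough, he should confirm the metal changes by inductively coupled plasma mass spectrometry.

Should PSP-2 suppress fusion only in its unloaded form, copper belongs in the optimisation, with zinc still unresolved. Should TPEN alone suppress fusion while PSP-2 verifiably lowers copper, zinc is a better candidate and merits imaging or transporter experiments. Even then, manganese and iron cannot yet be dropped. Suppression by loaded chelators would point to side effects and make these data a poor basis for any recipe.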